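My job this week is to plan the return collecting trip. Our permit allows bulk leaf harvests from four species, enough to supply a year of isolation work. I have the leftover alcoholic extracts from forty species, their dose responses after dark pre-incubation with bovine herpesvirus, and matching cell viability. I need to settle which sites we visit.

I should collect the species whose protection exceeds what their pheophorbide A predicts. This widespread chlorophyll product can explain a whole hit at trace levels, even in darkness, so following raw scores could waste our year. I'll quantify it by HPLC, multiply mass fraction by dose, and look up that concentration on a pure-pigment curve from our own assay. Strong, non-toxic extracts that exceed an unsaturated prediction beyond the combined error will set the route. Reports elsewhere are inconsistent, so I'll confirm that the pigment acts at our concentrations before booking.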